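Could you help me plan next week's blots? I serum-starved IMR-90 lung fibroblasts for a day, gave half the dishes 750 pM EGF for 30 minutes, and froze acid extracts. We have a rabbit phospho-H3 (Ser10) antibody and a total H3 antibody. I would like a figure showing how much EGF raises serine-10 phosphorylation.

Your bands will arise from antibody binding around serine 10, which dimethylation of neighboring lysine 9 often blocks. In starved fibroblasts, the detectable EGF response occurs on those dimethylated tails, so your antibody could miss it entirely.

Make anti-H3K9me2S10ph your main probe. First spot unmodified, K9me2, S10ph and K9me2S10ph peptides, and confirm that it binds only the last. Run your conventional antibody in parallel, divide each signal by total H3, and report each mark's fold change over vehicle separately. Findings differ among labs, so let both blots show which form responds in your cells.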